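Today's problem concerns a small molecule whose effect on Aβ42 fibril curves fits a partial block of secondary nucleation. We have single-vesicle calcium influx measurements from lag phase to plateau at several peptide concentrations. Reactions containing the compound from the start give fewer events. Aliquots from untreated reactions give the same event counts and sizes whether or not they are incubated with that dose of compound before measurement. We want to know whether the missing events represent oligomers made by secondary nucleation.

Look at the aliquots that met the compound only after their oligomers had formed. Their activity stayed the same. Inhibition experiments give the wrong pathway when the inhibitor neutralises existing oligomers, because a silenced primary product then looks like a secondary product that was never made. That would have shown up as fewer or smaller events in those aliquots. It did not, so we can read the decrease in the ordinary way, as reduced production.

First, find the half-time of each reaction from its fibril curve. The treated reaction runs more slowly, so compare the two at their own half-times.

Second, use dilutions at which only 10 to 20% of vesicles respond, where most responses reflect a single event. Subtract the buffer background, and correct for dilution and for the number of vesicles observed.

Third, inspect the histograms of ions per event. If there are distinct populations, keep a separate count for each.

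Fourth, calculate the fractional loss, which is one minus the treated count divided by the untreated count. Get its uncertainty from independent reactions.

Fifth, fit all concentrations together using dO/dt = k₁m^p + k₂m^q·M − k₃O. The three terms describe primary production, secondary production and loss of the oligomers O. The exponents are reaction orders, and the fibril curves supply free monomer m and fibril mass M. Let the compound lower k₂, and check the residuals as you would for any fit.

With a satisfactory fit, you report that the missing events represent oligomers from secondary nucleation. Because the block is partial, some surviving events will come from that route too, so the fractional loss is not its whole contribution. Your conclusion covers the oligomers that let calcium through, since those are the only ones this assay sees.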